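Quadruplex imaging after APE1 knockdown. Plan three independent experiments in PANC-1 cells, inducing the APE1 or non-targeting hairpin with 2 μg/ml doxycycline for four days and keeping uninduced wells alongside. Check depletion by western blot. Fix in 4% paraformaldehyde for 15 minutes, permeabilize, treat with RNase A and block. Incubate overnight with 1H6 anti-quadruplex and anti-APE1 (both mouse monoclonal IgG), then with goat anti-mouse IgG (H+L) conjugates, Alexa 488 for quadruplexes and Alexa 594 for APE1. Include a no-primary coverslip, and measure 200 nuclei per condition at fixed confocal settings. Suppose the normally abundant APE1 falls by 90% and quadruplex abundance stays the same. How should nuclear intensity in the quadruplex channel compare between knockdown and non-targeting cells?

Anti-mouse IgG (H+L) secondaries recognise mouse IgG regardless of what it has bound. Both primaries are mouse IgG, so each will pick up both Alexa 488 and Alexa 594. The 488 channel will therefore report quadruplexes plus APE1, an abundant and mainly nuclear protein.

Nuclear intensity in the quadruplex channel will be lower in induced knockdown cells than in non-targeting or uninduced cells, even though quadruplex abundance is unchanged. The size of the drop depends on APE1's share of the signal. As an illustration, if it supplies half, a 90% depletion lowers the total by about 45%. The two channels will also appear to colocalise, and residual 594 signal will understate the knockdown. The no-primary coverslip will look clean and reveal none of this.

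Change the staining before starting. Use a rabbit anti-APE1 with cross-adsorbed, species-specific secondaries, or stain the two primaries on separate coverslips. Include single-primary coverslips given both secondaries to confirm separation. With that corrected, quadruplex intensity should be the same in knockdown and control nuclei.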